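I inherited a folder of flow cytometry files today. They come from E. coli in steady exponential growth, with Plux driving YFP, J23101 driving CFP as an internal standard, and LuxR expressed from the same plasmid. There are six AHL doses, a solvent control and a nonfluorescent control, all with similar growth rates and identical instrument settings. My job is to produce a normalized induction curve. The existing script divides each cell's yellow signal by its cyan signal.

J23101 can be repressed in cells containing both LuxR and AHL, so my internal standard may fall as the dose rises. The script would count that fall as extra induction. I will instead subtract autofluorescence and divide each dose's mean YFP by one number, the solvent control's mean CFP.

Cyan from treated cells becomes a diagnostic only. The evidence for this repression is narrow, so I will plot CFP against dose. If it drops, I will check that the drop requires LuxR and that a PlacIQ reporter escapes it.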